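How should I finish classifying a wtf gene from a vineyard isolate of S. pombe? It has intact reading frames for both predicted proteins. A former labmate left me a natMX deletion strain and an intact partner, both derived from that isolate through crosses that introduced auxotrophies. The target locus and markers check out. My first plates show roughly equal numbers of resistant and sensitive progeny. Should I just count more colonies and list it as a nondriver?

A quick "nondriver" label could misclassify an active gene whose victims are being rescued. During ordinary crosses, a wtf paralog can acquire driver sequence, apparently through gene conversion, and become a matching antidote. Descent from one isolate does not rule that out, and more colonies will not expose it. The direct evidence is slim and the frequency unknown, so check your own parents before crossing again.

1. Rank this isolate's other wtf genes by protein similarity to the target's poison. Start with close antidote-only copies, which lack the short poison transcript or its start codon near exon 2. Keep imperfect matches.
2. From both strains you actually mated, amplify the target locus and every candidate using unique flanking primers. Sanger-sequence them completely, or use long reads if there are many. Gels miss substitutions, and short reads can be assigned to the wrong paralog.
3. Align each allele against the original isolate, the other parent and the driver. Look for copied stretches, particularly in the last exon, and compare repeat counts and C-terminal residues.
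4. Replace a suspect parent with a verified stock, or delete the locus in both. Compare crosses with and without it, because resemblance alone does not establish suppression.
5. Use transmission T from the suppressor-free cross to calculate the killed fraction of unprotected spores, k = 2 − 1/T. A fully effective suppressor predicts T = 1/[2 − k(1 − p)], where p is the share of driver-free spores inheriting it. For recombination fraction r, p equals r when only the intact parent has it, 1 − r when only the deletion parent does, and 1 when both do. Measure r only among driver-bearing spores, which escape killing. A double heterozygote should yield too few spores lacking both genes.
6. If drive still fails to appear, compare a single integrated copy with an empty vector in a divergent isolate before calling it inactive. Paralog sequencing will miss unrelated suppressors.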